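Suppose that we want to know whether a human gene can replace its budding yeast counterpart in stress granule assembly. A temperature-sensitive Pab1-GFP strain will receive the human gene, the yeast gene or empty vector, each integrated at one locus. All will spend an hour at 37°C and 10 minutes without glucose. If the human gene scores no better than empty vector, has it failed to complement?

Plasmid loss, the familiar suspect, is excluded because the constructs are integrated. However, every comparison passes through one demanding pretreatment, and conditions that push all samples towards the floor erase differences between them. An antiviral coating can seem worthless for this reason when the bare steel beside it also depletes virus during long wet contact.

Here, warming could leave even rescued cells looking like the empty-vector strain, so a functional human gene would be rejected.

The result would be inconclusive, because an hour at 37°C can itself suppress these granules. Shift for about 10 minutes in prewarmed medium, or try an hour at 33°C. Judge the human gene only when the yeast-gene strain responds nearly as it does at 25°C and the empty-vector strain is clearly defective. If the yeast-gene strain has few foci, lessen the heating and leave starvation unchanged.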